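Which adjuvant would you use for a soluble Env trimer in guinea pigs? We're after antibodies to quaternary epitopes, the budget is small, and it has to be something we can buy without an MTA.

I'd use AddaVax, InvivoGen's MF59-like squalene emulsion. It's inexpensive, sold off the shelf, and this type of emulsion generally leaves stabilized trimers intact. Mix it gently 1:1 with 20 to 30 µg of trimer just before use, and give 100 µL into each hind leg at weeks 0, 4 and 12 or later, bleeding two weeks after each boost.

If titre matters most, Quil-A is a cheap and often stronger alternative at around 25 µg per dose, though it is more reactogenic. Avoid Freund's, which can denature the trimer. I'd also skip carbomer-lecithin (Adjuplex), which can degrade even thermostable trimers within days at 37°C unless they're cross-linked, though the effect in animals is uncertain. Alum tends to give weaker responses.

Before immunizing, hold some mixture at 37°C and check binding to PGT145 or PGT151 against unadjuvanted trimer at 0, 24 and 72 hours. Include neutralization in your readout, because the exposed trimer base can dominate ELISA titres.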